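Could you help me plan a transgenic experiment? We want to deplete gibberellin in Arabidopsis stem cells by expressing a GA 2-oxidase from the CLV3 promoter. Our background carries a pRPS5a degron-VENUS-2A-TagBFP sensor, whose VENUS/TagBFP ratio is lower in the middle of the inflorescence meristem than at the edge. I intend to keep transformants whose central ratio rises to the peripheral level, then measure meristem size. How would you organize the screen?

Reset your selection target first. That reporter reads low at the center even with no degron, so a line with equal signaling in both regions should still show a dip. Demanding a flat profile could make you discard the plants you want.

1. Grow a nondegradable line with matching promoter, fluorophores, linker and localization, and verify its meristem expression.

2. Image it alongside the parental sensor. Within one layer, align the meristems, divide each control's ratios by its peripheral median, and average them to map the baseline.

3. Compute Q as the sensor's mean raw center/periphery ratio divided by the control's, bootstrapping plants from both. You have evidence of excess central signaling only if parental Q is convincingly below one.

4. Screen several progeny per transformant for Q rising toward or above one, and check that peripheral ratios hold steady. This criterion is unvalidated and assumes the lines share one multiplicative bias.

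5. Confirm depletion independently, ideally with a gibberellin FRET sensor, before interpreting meristem size.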